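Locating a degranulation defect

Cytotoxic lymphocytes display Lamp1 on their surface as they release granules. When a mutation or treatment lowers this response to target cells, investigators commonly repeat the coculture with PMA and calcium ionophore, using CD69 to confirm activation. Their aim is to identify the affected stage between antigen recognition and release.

Always include drugs without targets, and subtract that Lamp1 value from the value with both. The remainder estimates secretion that depends on target contact. It requires integrins even when TCR signalling is bypassed, so failed rescue alone cannot establish a granule defect. If this remainder is selectively lost, measure conjugate frequency, ICAM-1 binding and integrin pulling first, however normal CD69 and centrosome polarisation appear. Published experience is mixed, so verify the dependence in your system by treating unperturbed cells with an LFA-1-blocking antibody.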